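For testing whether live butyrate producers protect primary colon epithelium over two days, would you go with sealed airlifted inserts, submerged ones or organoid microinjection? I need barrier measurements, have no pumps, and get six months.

I'd use sealed airlifted inserts, which give you protective mucus, barrier access and an anaerobic surface while the cells get oxygen from below. Build them from 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel. On standard 0.4 µm PET, sheets can break down once anaerobic and colonised, while large pores alone prevent confluence.

Airlift confluent monolayers aerobically for four days, keeping growth factors, then seal and add roughly 10^5 to 10^6 CFU in a little reduced medium. Refresh it every 12 to 24 hours, checking pH and viable counts. Apply your challenge, such as TNF plus interferon gamma, then measure TEER in a fixed volume of reduced medium and finish with 4 kDa FITC-dextran. Include bacteria-free, heat-killed and 1 to 5 mM butyrate controls on the same support, which can itself raise IL-8.

- Sealed submerged inserts are better if you need frequent TEER readings or airlift proves unreliable.
- Microinjection suits imaging, but gives variable dosing and no TEER.

Spend the first two months establishing 48-hour survival of both partners, and fall back on daily reinoculation if necessary. Day two is uncertain even with the film, so pilot each donor alongside standard inserts, imaging whole membranes for holes.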